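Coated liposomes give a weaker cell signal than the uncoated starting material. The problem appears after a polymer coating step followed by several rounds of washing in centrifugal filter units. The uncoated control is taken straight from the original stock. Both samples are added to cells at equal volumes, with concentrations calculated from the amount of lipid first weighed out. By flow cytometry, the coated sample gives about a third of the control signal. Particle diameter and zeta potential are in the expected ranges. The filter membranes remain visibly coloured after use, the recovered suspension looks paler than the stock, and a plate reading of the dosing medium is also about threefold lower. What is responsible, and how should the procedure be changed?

The coated liposomes are being lost on the filters, so the cells receive about a third of the intended dose. The coloured membranes and paler suspension show the loss, and the threefold lower reading in the medium accounts for the whole drop in cell signal. These data do not suggest that the coating impairs uptake.

For the next run, dose by what you recover:

- Lyse aliquots of both samples in 1% Triton X-100 and read their fluorescence against a standard curve of stock treated identically. A phospholipid assay provides an independent check, provided that the buffer and polymer do not interfere.
- Dilute both to the same measured lipid concentration, and confirm that the dosing media read alike.
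- Put the uncoated control through the same washes, and measure its recovery too.

To reduce the loss, use regenerated cellulose membranes, spin in short intervals at about 1,000 to 2,000 g, and concentrate no more than about fivefold per round. Pipette gently to resuspend between spins, then rinse the membrane with buffer and pool the rinse. If recovery remains poor, switch to dialysis with a cutoff well above the polymer size, size exclusion, or tangential flow filtration for larger batches.

The quickest confirmation is to dilute the existing control threefold and repeat the cell comparison. The signals should then be similar.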